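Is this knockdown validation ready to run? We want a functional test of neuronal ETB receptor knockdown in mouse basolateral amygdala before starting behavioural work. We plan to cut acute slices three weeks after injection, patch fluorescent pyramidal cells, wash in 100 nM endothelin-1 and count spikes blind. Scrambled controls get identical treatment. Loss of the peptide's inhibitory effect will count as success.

Best answer: Your test assumes that a heavy exposure can remove the signal only through your target. But overtreatment can also undermine the preparation, which removes the signal just as well. Something similar happens with a protein fragment used to block axon regrowth in culture: over days it reduces survival, and dying neurons get counted as specifically blocked.

Your slices contain vessels whose endothelin receptors are untouched by a neuronal knockdown. From 1 nM upward they constrict, recordings become unstable, probably from tissue movement, and spiking stops. At 100 nM both groups could go quiet, and you would reject a perfectly good knockdown. Even silence in the controls wouldn't demonstrate neuronal signalling.

Change the dose to about 200 pM, below the vascular threshold. That is 100 µL of 100 nM stock in 50 mL of bath. Confirm that a nearby large vessel doesn't narrow and that series resistance remains within 15% for 30 minutes, reducing the dose otherwise. Then run 500 ms steps from 0 to 500 pA, with time-matched vehicle recordings. Control cells should fire less while still spiking to sufficient current, and an effective knockdown should remove that partial reduction.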